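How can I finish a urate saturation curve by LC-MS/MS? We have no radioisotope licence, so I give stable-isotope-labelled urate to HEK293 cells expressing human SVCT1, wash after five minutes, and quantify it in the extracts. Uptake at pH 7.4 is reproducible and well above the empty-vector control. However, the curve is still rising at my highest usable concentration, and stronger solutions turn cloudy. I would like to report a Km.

Most people fit the truncated curve, which leaves Km largely undetermined. They reject alkaline buffer because dianion formation and cell stress seem certain to cost over half the uptake. That prediction fails for SVCT1, which takes up urate about as well at pH 10 as at pH 7.4 over five minutes, whichever detector you use.

Support for this is limited, so check it with 10 µM labelled urate in sodium-matched Krebs–Ringer at both pH values, using 20 mM CAPS at pH 10. Confirm linear uptake and intact cells. Divide pmol/mg/min by the medium concentration in µM to get clearance, subtract the corresponding empty-vector value, and calculate the alkaline-to-neutral ratio with its confidence interval.

A ratio near one lets you repeat the whole curve at pH 10, reaching 1.5 mM. Fit net rates to v = Vmax × S/(Km + S). A substantial change means settling for neutral clearance.

State the pH beside your constants, because both could have shifted together. Expect a wide interval too, as the human Km lies near that top concentration.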